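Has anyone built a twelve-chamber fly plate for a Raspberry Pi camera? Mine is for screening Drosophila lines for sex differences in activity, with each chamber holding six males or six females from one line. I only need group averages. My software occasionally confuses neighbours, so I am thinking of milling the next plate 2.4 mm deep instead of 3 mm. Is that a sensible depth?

Stay at 3 mm. Confusing two neighbours mostly reshuffles values inside the average you want. Take one mean per chamber recording, and hand-correct a few to check that they agree.

Losing headroom is the bigger risk. At 2 mm, flies still walk, but females' movement changes more than males', which could give you false hits. You cannot assume 2.4 mm is harmless. Score centres and rims separately too, as pooling can hide changes. The evidence is from one strain, so try your largest lines at two depths.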